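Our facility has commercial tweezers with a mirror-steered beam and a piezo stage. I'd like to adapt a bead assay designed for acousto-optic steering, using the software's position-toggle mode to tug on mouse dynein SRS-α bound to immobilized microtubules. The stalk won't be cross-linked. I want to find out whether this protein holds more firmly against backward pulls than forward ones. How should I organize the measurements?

Build two protocols into the experiment. This fusion shows faster forward release with trap jumps and no detectable asymmetry with slow ramps, so toggling alone cannot give a protocol-independent answer, however you steer the beam.

First collect your toggle lifetimes, convert them to rates at each plateau force, and record the mirror's rise time. Then, with the same preparation, leave the beam still and sweep the piezo both ways. For this weak binder, start near 0.025 pN/nm and 225 nm/s, giving a nominal 5.6 pN/s.

Discard ramp attachments that begin under load. Fit a straight line to each remaining trace's last 200 ms before rupture to find the actual loading rate r(F). Above 0.5 pN, compute k(F) = r(F)p(F)/S(F), where p is the normalized rupture-force density and S is the proportion lasting to F.

Plan especially for overlap. Ramps break this bond around 1 pN, so include low-force toggles or you will have nothing to compare. Superimpose the rates for each direction. Use toggling over any well-sampled range where they agree, and where they disagree, publish both as protocol-dependent behavior.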